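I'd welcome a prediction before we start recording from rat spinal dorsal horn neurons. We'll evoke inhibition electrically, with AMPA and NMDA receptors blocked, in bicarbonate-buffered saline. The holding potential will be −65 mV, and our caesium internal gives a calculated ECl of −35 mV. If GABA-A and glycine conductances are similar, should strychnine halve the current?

The usual worry with electrical stimulation is contamination by fast glutamate currents, but your blockers deal with that.

Look instead at the assumption that one test condition serves both components equally. Things with different working ranges can be distorted unequally by identical handling. Stem-cell-derived lung cells, for instance, lose identity markers when given the fibroblasts that primary lung cells require, so a carefully matched culture understates their resemblance.

What you've matched is voltage, which needn't match driving force. In cochlear nucleus neurons, GABA currents can reverse 10–15 mV below glycine currents, and as much as about 30 mV below calculated ECl. If your neurons behave similarly, GABA would be almost at reversal. Strychnine would then remove nearly everything, and you'd mistake mixed inhibition for purely glycinergic input.

For spinal cord this is only a suspicion, since the cause is unknown and other labs' findings are mixed. To settle it, step each cell from −105 to +15 mV in 10 mV increments, with QX-314 inside, stimulating 600 ms into each 800 ms step. Repeat in strychnine, then add gabazine to confirm block. Correct for junction potential and series resistance, and subtract to obtain the glycine curve. If the reversals coincide, your prediction of half should hold. If they differ, compare the two slope conductances at −60 mV.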